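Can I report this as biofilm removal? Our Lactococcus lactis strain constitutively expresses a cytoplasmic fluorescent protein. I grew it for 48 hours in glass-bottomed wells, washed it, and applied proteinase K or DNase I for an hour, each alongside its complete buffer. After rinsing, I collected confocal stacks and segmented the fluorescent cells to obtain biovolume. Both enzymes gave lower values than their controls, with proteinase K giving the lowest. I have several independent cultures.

A biofilm signal measures biomass only if the signal per unit biomass stays about the same. That condition can fail with crystal violet. Protease or periodate can make an established biofilm stain more strongly, possibly by loosening cells that remain attached. In such an assay, DNase might be the only treatment to lower the signal, even after two days of growth in salty medium, and increases need an independent biomass measurement.

You measured the volume of cells carrying their own internal label. There is no dye uptake step for digestion to alter, so the ordinary reading applies: both enzymes left less attached biomass. Go ahead with the usual analysis.

1. Confirm that acquisition settings and segmentation rules were the same for treated and control wells, and that each stack covers the full depth of the film.

2. Calculate biovolume per area by multiplying the number of cell voxels by the voxel volume and dividing by the imaged area. Keep fields that are nearly empty, since they are part of the result.

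3. Average fields within each well, then wells within each culture. The independent cultures are your replicates.

4. For each culture and enzyme, calculate the fraction remaining as treated biovolume divided by matching buffer biovolume. Percentage removal is 100 × (1 − fraction remaining).

5. Plot every culture's value and give a confidence interval. Compare enzyme with buffer using a two-sided test paired by culture. If you want to say that proteinase K removed more than DNase, compare those two effects directly.

If the intervals support the decreases, you can write that protein and extracellular DNA both appear to help keep this strain attached. An hour in buffer leaves little opportunity for further growth, so removal is a fair description. State the biofilm age, enzyme concentrations, exposure time and rinsing procedure, because the conclusion belongs to those conditions.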